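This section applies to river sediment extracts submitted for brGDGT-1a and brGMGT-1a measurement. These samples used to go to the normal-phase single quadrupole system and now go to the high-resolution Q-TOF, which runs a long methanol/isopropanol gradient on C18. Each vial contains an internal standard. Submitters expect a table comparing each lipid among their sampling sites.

1. Find brGDGT-1a at m/z 1022.010, because it provides the retention reference.
2. Search m/z 1019.994 in the minute **after** that apex, then elsewhere. Expect two maxima, roughly 0.4 and 0.7 minutes later. Bridged isoprenoid tetraethers elute early on C18, but a window copied from them would miss this compound.
3. Extract at about 3 ppm and check the instrument's resolution. The target's second carbon-13 isotope peak lies about 9 ppm below brGDGT-1a, and a Q-TOF may merge them.
4. Fragment every candidate, since brGDGT-1b has an identical formula. Unbridged compounds readily shed a whole alkyl chain, whereas bridged ones resist this.
5. Compare distributions for a characterised brGMGT-containing extract on both systems, and record your own offsets. The quoted ones come from a single method applied to marine particles, so spacing and splitting may differ.
6. Integrate both confirmed peaks, as they are presumably isomers. Add the H⁺, NH₄⁺ and Na⁺ adduct areas and divide by the internal standard. This allows comparison among sites, although true ratios between lipids require response factors.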